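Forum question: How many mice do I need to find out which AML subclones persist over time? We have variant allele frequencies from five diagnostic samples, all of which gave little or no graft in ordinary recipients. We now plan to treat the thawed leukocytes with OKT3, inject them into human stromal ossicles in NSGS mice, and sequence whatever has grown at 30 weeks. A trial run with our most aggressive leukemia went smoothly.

Best answer: Before choosing numbers, switch to intravenous delivery, or your mice may not last long enough to provide blasts.

Brief OKT3 treatment can fail when unsorted, weakly engrafting AML goes straight into an ossicle or bone. Surviving T cells expand and cause graft-versus-host disease before the leukemia establishes. Possibly antibody-coated cells are cleared better from blood than from a niche, although that is untested. Your trial run offers little reassurance, because vigorous AML seems to suppress or outcompete T cells. Intravenous cells populate ossicles about as well and need no irradiation.

1. Allow 4–8 weeks for ossicle development, and save input cells for sequencing.
2. Incubate the leukocytes for 15–30 minutes with 1 µg OKT3 per million cells. Do not wash them.
3. Give each mouse 0.4–1.0 million cells intravenously. Use replicates, plus recipients without ossicles to show what the niche contributes.
4. Follow weight and clinical signs regularly. Stain blood roughly monthly for human CD45, CD3, CD33, CD34 and CD14.
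5. Call engraftment at 1% or more human CD45-positive cells bearing CD33, CD34 or CD14. Separately, call T-cell expansion at 1% or more bearing CD3, and watch those animals more closely.
6. Harvest around week 30, or sooner at humane endpoints. Process each ossicle separately from mouse marrow, even when blood is negative, since weak grafts live mostly in ossicles.
7. Sort blasts, confirm the patient's mutations, and compare variant allele frequencies between the input and replicate mice.

Should local injection be unavoidable, deplete T cells physically or purify blasts first. About 6 µg OKT3 per million cells is an option for bone, but needs piloting in ossicles.

This advice rests on few samples, and other laboratories' results are mixed. Check CD3 expansion and graft recovery with one of your weak samples before setting cohort size, and expect some samples to fail by either route.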